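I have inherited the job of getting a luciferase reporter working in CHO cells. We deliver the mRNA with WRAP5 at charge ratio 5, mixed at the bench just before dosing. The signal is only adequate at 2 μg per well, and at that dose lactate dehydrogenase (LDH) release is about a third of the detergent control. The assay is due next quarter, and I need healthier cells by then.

I cannot cut the dose, but I can change the age of the particles. Mixing at the last minute assumes that storage only costs potency, yet assembled WRAP5 particles can become much gentler in the refrigerator and still express well. I will mix a batch today and hold it at 4 °C for a month, saving unmixed peptide and frozen mRNA for a fresh control. The evidence is thin and comes from HeLa cells, so both preparations will go on one CHO plate. I will switch if LDH falls and luciferase stays adequate.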